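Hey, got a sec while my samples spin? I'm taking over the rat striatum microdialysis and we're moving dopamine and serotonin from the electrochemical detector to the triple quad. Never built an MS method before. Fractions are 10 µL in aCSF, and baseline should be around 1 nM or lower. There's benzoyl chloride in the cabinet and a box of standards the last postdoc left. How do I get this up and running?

Use the benzoyl chloride, since it gives both amines the retention and sensitivity you need. To each 10 µL fraction, add 5 µL of 100 mM sodium carbonate, then 5 µL of fresh 2% benzoyl chloride in acetonitrile. Vortex, then add 5 µL of internal standard in 20% acetonitrile with 1% sulfuric acid. Make that by derivatising standards with carbon-13 benzoyl chloride. If the box has deuterated dopamine and serotonin, you can instead add those before the carbonate. Make fresh calibrant stocks, because old solutions oxidise.

Infuse desalted derivatives in positive electrospray and optimise collision energies, starting with m/z 466 to 105 for dopamine and 385 to 264 for serotonin. Inject 5 µL onto a 2.1 mm C18 at 0.3 mL/min, using 10 mM ammonium formate with 0.15% formic acid and a six-minute gradient from 15 to 95% acetonitrile. Divert the first minute to keep salt out.

Before using animals, run blanks with and without internal standard, since it can carry a trace of unlabelled analyte, and use less if it adds a peak. Run a 0.05 to 50 nM curve in aCSF, aiming for under 20% CV at 0.2 nM. If you fall short, inject more or move to a 1 mm column. Then compare split dialysate against the electrochemical detector while you still have it.

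Derivatise fractions as they come off, as the derivatives keep far better. If even high standards are weak, replace the benzoyl chloride, which hydrolyses once opened.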